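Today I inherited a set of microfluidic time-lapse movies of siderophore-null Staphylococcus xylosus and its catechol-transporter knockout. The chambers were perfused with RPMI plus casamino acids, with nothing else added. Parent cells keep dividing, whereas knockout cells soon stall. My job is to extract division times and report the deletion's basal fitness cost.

I cannot call this cost basal yet. Casamino acids can carry catechol-like iron ligands, so the pump may be feeding the parent iron that the knockout cannot collect. I will request runs of washed cells with and without the hydrolysate, each with and without 20 µM FeCl₃. A parent advantage that depends on the supplement and vanishes with iron would point to such a ligand, and I would confirm the transporter's role by complementation. If stalling persists with iron, I will look for another defect.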